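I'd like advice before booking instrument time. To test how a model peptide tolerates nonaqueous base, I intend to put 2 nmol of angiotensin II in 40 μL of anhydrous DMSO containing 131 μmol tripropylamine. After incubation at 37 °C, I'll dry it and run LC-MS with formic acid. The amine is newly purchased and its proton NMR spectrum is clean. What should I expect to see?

Expect the parent along with a species 40.031 Da heavier, which puts the singly charged ions near m/z 1046.54 and 1086.57. Tripropylamine contains trace propionaldehyde that condenses with peptides, in dry DMSO as well as water. The product may be a Schiff base or a cyclic imidazolidinone, and it will survive your workup. Its abundance may well depend on the bottle. Proton NMR can miss aldehyde that headspace GC-MS detects, so your spectrum doesn't clear the reagent.

I would set up three tubes. Keep the first as you describe and extract both masses. In the second, use a non-amine base, matching the basicity as closely as DMSO allows. Finding the adduct there too would indicate a separate aldehyde source.

For the third, blend your 131 μmol tripropylamine with 12 μmol n-propylamine and anhydrous DMSO to about 40 μL. Allow 20 minutes at room temperature before the peptide goes in. This leaves no detectable adduct on angiotensin II. Confirm that in your own spectra, then use the third tube to judge base tolerance.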